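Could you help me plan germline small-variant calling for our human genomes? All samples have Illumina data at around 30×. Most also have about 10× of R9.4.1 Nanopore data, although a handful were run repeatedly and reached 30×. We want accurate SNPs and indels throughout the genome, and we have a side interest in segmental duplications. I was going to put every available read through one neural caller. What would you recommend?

Split the samples by measured Nanopore depth before you run anything.

For the 10× majority, call from Illumina only. This decision matters most, because including those long reads could leave you with around three times as many errors. A few noisy reads offer competing indel alleles in repetitive sequence, and a network can be misled even after training on your exact coverages. The exception would be a sample whose Illumina depth turns out to be under about 15×.

For the 30× handful, try a joint run as well. Expect a modest overall improvement in SNPs and perhaps half the errors within segmental duplications. Keep Illumina as your source of genome-wide indels. If you stitch callsets together by region or variant type, validate the stitched result too.

The evidence is mixed across groups, so rehearse both plans on a truth genome the model has never seen, downsampled accordingly. Produce Illumina, Nanopore and joint calls. Score each variant type overall and in homopolymers, tandem repeats and duplications. Use joint calls only where (1 − joint F1)/(1 − best single-platform F1) is below one.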